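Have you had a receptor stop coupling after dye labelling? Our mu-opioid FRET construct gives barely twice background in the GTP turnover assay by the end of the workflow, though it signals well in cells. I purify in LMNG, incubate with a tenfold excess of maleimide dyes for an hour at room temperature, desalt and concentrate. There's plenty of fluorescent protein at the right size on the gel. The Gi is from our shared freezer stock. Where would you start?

I'd start with the Gi, since shared stock is an easy suspect to eliminate. Test it with a receptor known to couple, alongside a fresh batch. In the same run, compare your receptor freshly purified, mock labelled, labelled and finally concentrated, at matched concentrations with DAMGO or naloxone.

If only the dye kills coupling, suspect labelling of native cysteines or a probe obstructing Gi binding. Try two to threefold excess on ice, quench with cysteine, and move the site if necessary. If the mock fails too, keep everything cold with CHS and ligand present. Loss after concentration suggests aggregation or accumulated LMNG, so finish with SEC. If even fresh receptor fails, check for antagonist carryover, then try nanodiscs. At that point, if you removed native cysteines, also purify wild type alongside, since losing a palmitoylation site can look harmless in membranes yet destabilize a receptor in detergent.

The fluorescent band only shows that dye attached, and unfolded receptor labels very well.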